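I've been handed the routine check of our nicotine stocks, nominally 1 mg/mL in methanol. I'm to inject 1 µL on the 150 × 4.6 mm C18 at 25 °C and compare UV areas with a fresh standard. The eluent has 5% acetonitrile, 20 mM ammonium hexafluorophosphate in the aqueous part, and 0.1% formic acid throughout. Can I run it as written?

An additive does the retaining here, and my sample comes in a strong solvent without it. That arrangement can be touchy about surprisingly small injections. For nicotine, a single microlitre of methanol can give warped peaks that won't repeat. The mechanism is unresolved, but the trouble belongs to lean eluents, around 5 mM salt.

Mine has 20 mM, a level at which this volume of methanol is tolerated, so the condition for that trouble isn't met. I can expect a reasonably symmetrical peak with a retention factor around 6. I'll leave the stocks in methanol, keep the 1 µL injection and start the sequence as written.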